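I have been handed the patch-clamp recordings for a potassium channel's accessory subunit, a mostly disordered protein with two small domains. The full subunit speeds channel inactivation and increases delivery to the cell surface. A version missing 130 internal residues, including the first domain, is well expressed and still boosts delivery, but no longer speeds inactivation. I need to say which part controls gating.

Ordinarily I would credit the missing domain, but so large a cut could disable an intact neighbor, even with expression and delivery preserved. I will cover the interval and both flanks with gapless deletions of 10 to 25 residues, and record from fragments lacking the domain. If only a flanking deletion removes the gating effect, and a fragment containing that flank works alone, the flank gets the credit. Wherever a small deletion abolishes function, I will substitute scrambled sequence of equal length, scoring gating and delivery separately. Whichever activity returns probably needs that stretch for spacing.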